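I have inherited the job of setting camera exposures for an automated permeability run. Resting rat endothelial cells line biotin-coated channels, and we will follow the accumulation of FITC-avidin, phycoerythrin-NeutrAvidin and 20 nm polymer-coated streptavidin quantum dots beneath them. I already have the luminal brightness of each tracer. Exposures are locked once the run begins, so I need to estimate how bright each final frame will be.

The final brightness depends on permeability, so I need routes first. Size alone would put the dots last and tempt me into a long exposure. But these dots appear to cross cell bodies, while the proteins are confined to junctions. I should allow for an apparent dot permeability about four times avidin's and over ten times the large protein's. Otherwise I could saturate the detector and flatten the very slope we need.

I will estimate the final signal as I = P·I₀·t/(V/A). Here I₀ is the luminal signal from the same segment at the same settings, t is the duration, and V/A is ab/[2(a+b)] for width a and height b. My rough planning values for P are 10, 3 and 1 × 10⁻⁶ cm/s for dots, avidin and the large protein.

Those values may not transfer to our cells and coating, so I will pilot one channel and leave headroom. Diffuse deposits across cell bodies would support the route, and a biotin-free channel will show whether dots are merely staying inside cells.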